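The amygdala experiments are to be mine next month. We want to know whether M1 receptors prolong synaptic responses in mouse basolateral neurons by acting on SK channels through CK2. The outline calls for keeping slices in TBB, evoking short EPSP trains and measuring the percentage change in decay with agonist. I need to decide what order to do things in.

First I'll compare actual decay times after TBB and matched vehicle, before any agonist, with voltage and EPSP amplitude held similar. Percentages would bury any difference.

My reason comes from juvenile rat CA1 at room temperature. There, CK2 inhibitors alone slow decay by about 20–40%, and TBB's slowing survives SK blockade. TBB can also wipe out the apparent M1 response while the agonist goes on roughly halving somatic SK current. Results aren't uniform between labs, and I can't assume the amygdala behaves alike.

If my confidence interval excludes a shift that matters, I'll follow the outline and confirm any block with a structurally unrelated inhibitor.

If it doesn't, I can ask whether TBB preserves apamin-sensitive tail current during agonist application, but that speaks only for the soma. Our question is synaptic, so I'll also need another way of suppressing CK2, followed by the same decay comparison. I'll count a lost response as evidence for CK2 only with a treatment that passes it.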